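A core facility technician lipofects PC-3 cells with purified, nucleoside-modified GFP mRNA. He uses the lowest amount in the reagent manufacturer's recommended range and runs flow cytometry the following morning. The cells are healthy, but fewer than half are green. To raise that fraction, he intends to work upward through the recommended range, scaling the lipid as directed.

Green cells arise when delivered message reaches the cytoplasm and is translated.

**1. When can a standard dose hold back PC-3 expression?**

It can happen with plasmids, probably because excess DNA activates innate defenses. The remedy then is much less DNA, unchanged lipid and no carrier.

**2. Is that cause present here?**

No. His cargo is mRNA, so there is no plasmid to provoke DNA sensors. Purification and nucleoside modification also limit RNA sensing.

**3. How should he proceed?**

He should increase the dose as planned and select the best positive fraction with acceptable viability.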